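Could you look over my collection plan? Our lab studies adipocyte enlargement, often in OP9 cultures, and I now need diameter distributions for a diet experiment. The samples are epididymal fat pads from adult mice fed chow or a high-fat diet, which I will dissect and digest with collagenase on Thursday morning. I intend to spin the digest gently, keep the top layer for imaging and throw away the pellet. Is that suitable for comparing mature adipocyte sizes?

Go ahead and collect the top layer as planned. Skimming becomes risky with adipocytes differentiated in culture, such as OP9 cells after six days of induction, where even large, lipid-rich cells can end up at the bottom of the tube. Your cells come straight from adult fat pads. A mature white adipocyte is mostly one lipid droplet, far above the roughly 40% lipid by volume needed to rise in buffer.

1. Pass the digest through a coarse mesh, around 250 µm, so that large adipocytes can get through.
2. Let the cells rise, or spin briefly at low speed.
3. Remove any clear oil, then transfer the creamy layer beneath it with a wide-bore tip.
4. Wash in warm buffer and let the cells float again. You can discard the stromal vascular pellet.
5. Mix gently just before loading each slide, since the cells rise quickly, and use a nuclear stain to distinguish them from oil drops.

Keep digestion and handling identical for both diets. Abundant free oil suggests rupture, which could distort your size comparison.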